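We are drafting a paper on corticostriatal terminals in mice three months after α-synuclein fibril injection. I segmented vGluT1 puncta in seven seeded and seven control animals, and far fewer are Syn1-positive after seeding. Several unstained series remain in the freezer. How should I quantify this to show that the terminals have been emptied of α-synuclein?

Repeat the measurement with a C-terminal antibody, such as Syn9027 against residues 130–140, before calling any terminal empty. Syn1 recognizes residues 91–99 at the edge of the fibril core, where aggregation may block binding. Terminals that are merely dimmer with one antibody can look vacant with the other.

Take two adjacent series from each animal and stain each for vGluT1 plus one antibody. Confirm pathology with pSer129 on a third. Discarding pSer129-positive puncta will not exclude masking.

Outline terminals using vGluT1 alone, check their density, and measure background-subtracted α-synuclein intensity. Give each antibody a cutoff from its own negative control and apply it to both groups. The two should label similar fractions in control mice, or their sensitivity may differ.

Using animal averages, make 100 × (1 − seeded mean / control mean) your headline intensity loss for each antibody. Add the positive fractions and show how they shift with the cutoff. If both antibodies decline, you have support for depletion. Describe additional Syn1 loss as possible masking, since that explanation remains unproven and affinity could contribute.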